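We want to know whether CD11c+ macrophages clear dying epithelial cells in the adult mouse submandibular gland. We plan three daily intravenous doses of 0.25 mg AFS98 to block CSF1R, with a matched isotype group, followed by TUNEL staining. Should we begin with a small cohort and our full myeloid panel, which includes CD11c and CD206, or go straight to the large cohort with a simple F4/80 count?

Nonspecific effects of injecting antibody are the usual concern, but your isotype group covers those. I am more troubled by assigning a job to one cell type with a treatment that also reaches its relatives. Related populations may respond very differently to a short interruption of a shared signal, and an overall count mostly reports on whichever is commonest.

Your F4/80 count will be dominated by CD11c+ cells, so it should fall whether or not the rarer CD206+ macrophages survive. If corpses then accumulate, you could credit one subset with work done by both.

Start small. Both subsets need CSF1R to develop, yet brief blockade can deplete them unequally. CD206+ cells can be relatively spared on your schedule, but can fall markedly with 3 mg in total given intraperitoneally. Those outcomes come from different labs, and neither dose nor route is established as the reason, so check in your own mice. Count both subsets per gland in treated and isotype animals, and stain sections for F4/80 with CD163. Treat the large experiment as a test of CD11c+ cells only if both methods show that the CD206+ cells remain.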